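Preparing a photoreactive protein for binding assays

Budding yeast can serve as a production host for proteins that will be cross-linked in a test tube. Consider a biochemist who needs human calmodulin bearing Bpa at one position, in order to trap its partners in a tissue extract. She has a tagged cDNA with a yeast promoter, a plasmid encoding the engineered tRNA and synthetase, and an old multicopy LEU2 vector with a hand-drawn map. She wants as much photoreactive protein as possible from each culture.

The LEU2 marker deserves attention first. Such markers were cut from the yeast chromosome, and some retain the adjacent tRNA3-Leu gene. In pESC-LEU, where it starts 463 nucleotides before the LEU2 coding sequence, this gene is reported to depress Bpa incorporation strongly. Simply growing more cells leaves that inefficiency in place. If the tRNA acts by misreading amber codons, which is unproven, some purified protein would also be full length yet unable to cross-link.

The biochemist should therefore sequence upstream of her marker. If the gene is absent, no repair is needed. If present, it should be inactivated before the amber construct is built. In pESC-LEU, one deletes the HpaI–SfoI segment and religates the blunt ends, provided neither enzyme cuts elsewhere. Inverse PCR that spares the LEU2 promoter serves when those sites are unsuitable. She then confirms the junction sequence and growth without leucine.

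Because the evidence is qualitative and concerns a single vector, she should compare small cultures carrying each backbone, with and without 0.5 mM Bpa, before scaling up.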